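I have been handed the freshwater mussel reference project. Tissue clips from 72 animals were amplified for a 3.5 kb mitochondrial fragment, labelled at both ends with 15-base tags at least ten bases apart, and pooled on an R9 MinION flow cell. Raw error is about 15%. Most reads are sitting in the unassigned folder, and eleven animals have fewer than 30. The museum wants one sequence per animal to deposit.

The natural first move is to allow four edits per tag, since a spacing of ten seems to leave room. But that arithmetic assumes a correctly located tag with at most four errors. These reads can carry more, indels bring tags closer, and flanking DNA can match. I would be mixing mussels, and polishing may not undo it. Consensus error could rise roughly tenfold.

So I will require both tags at two edits, set primer tolerance separately, and count reads after quality and length filtering. Animals below 30 get a try at three edits. Any still short go back on the sequencer, with a target of at least 100 retained reads. Before building and polishing each consensus, I will cluster its reads to look for other taxa.

These cutoffs rest on narrow evidence, so I should compare settings and stay below any jump in the share of reads assigned to unused tag pairs. Repeatedly subsampling a few deep samples and comparing their consensuses with Sanger references will show where extra depth stops helping.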